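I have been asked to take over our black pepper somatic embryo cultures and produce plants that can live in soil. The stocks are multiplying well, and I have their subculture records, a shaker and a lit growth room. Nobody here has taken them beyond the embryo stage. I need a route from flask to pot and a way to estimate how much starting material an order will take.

My biggest decision is the conversion sugar, because it largely sets root quality and later survival. Simply raising sucrose to 3% would give plenty of plantlets, but the embryos would keep proliferating, and the plantlets would be glassier and weakly rooted. I could lose about half during hardening, even after rooting them on charcoal. Glucose should give thick, branched taproots and very few losses.

1. I will keep multiplication in darkness on hormone-free Schenk and Hildebrandt (SH) medium with 10 g/L sucrose, since 3% glucose suppresses that stage.
2. For conversion, I will make full-strength, hormone-free liquid SH with 30 g/L glucose and no sucrose, adjust it to pH 5.8, and autoclave it for 15 minutes at 121°C.
3. Each 250 mL flask will get 50 mL of medium and about 50 mg of torpedo to cotyledonary embryos. I will shake them at about 25°C under 16-hour days and renew the medium on day 15.
4. Around day 30, I will pot green plantlets with thick taproots straight into equal parts sand and potting soil. Only poorly rooted ones will go onto solid Woody Plant Medium with 2% sucrose and 0.1% activated charcoal.
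5. The pots will stay under moistened clear bags for 15 days, at about 25°C and 70% room humidity, with the same day length.

Support for this is limited to one laboratory and two related varieties, and greenhouse survival may be lower. Before scaling up, I will therefore carry at least three flasks on each sugar through hardening. I must score taproot thickness, branching and glassiness, because just counting rooted plantlets would conceal the difference.

Finally, I will multiply the conversion fraction by the survival fraction for each sugar and adopt the higher yield. An order divided by that yield tells me how many embryos to start.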